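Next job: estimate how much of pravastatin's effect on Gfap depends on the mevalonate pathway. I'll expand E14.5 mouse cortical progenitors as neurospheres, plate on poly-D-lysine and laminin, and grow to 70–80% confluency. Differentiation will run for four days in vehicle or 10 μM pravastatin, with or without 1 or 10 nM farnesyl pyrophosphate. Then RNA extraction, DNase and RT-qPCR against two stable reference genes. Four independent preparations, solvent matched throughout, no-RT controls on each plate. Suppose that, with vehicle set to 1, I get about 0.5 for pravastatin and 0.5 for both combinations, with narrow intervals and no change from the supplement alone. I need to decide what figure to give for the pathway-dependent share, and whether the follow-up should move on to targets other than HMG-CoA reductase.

Let's start with what the rescue has to supply. In a millilitre of medium, 10 nM farnesyl pyrophosphate is 10 pmol. If we have roughly 200,000 cells, each holding around 10 fmol of cholesterol, that is 2 nmol of sterol, costing two farnesyl units per molecule. Our top dose could replace well under 1% of it. Prenylation needs much less, but we are offering a charged molecule that enters cells poorly and can be hydrolysed over four days. Rescues normally use around 5 to 20 μM, roughly a thousand times our dose.

We also have a branch problem. Making geranylgeranyl pyrophosphate from farnesyl pyrophosphate requires isopentenyl pyrophosphate, which the statin depletes too. Even an ample dose could therefore miss an effect running through Rho-family prenylation.

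Now we can do the arithmetic. The rescued share is (0.5 − 0.5)/(1 − 0.5), or zero, but we would expect that even if the effect depended entirely on the pathway. Narrow intervals and an inert supplement control cannot show that we restored anything.

So we should give no figure for the pathway-dependent share, and we should not move on from HMG-CoA reductase, which remains the likeliest target. We can report that pravastatin halves Gfap mRNA and that 1 to 10 nM supplement does not reverse it. Next we add mevalonate at roughly 0.1 to 1 mM, test micromolar farnesyl and geranylgeranyl pyrophosphates and cholesterol separately, and confirm restoration using unprenylated Rap1A and a sterol-responsive transcript such as Hmgcs1. Only suppression that survives a verified rescue would point us elsewhere.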